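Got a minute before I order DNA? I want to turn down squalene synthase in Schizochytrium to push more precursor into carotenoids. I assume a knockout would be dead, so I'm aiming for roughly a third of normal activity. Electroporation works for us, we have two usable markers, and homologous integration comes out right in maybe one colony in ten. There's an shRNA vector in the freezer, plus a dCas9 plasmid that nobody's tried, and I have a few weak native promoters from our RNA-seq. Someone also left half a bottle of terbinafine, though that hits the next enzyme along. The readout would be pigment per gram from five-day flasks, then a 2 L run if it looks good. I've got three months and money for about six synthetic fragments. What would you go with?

I'd replace the native squalene synthase promoter with your weak ones by homologous recombination. One correct colony in ten is workable, and the result should be stable in the fermenter. Hairpin silencing works in Schizochytrium but can fade over a five-day culture even with a steady promoter, and getting dCas9 working could take your whole three months.

Pick three promoters giving roughly 15%, 30% and 50% of squalene synthase's expression, since transcript won't translate neatly into activity. Check that they hold those levels late in culture. Spend three fragments on them and two on homology arms of about 1 kb, keeping one spare, or amplify the arms from genomic DNA. Put the marker and its terminator upstream, facing away from the gene to avoid read-through, and join the new promoter directly at the start codon. Before ordering, confirm the start codon and gene copy number against your sequence data.

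While you wait, run a terbinafine dose series, roughly 0.1 to 100 mg/L with a solvent control. It gives a rough idea of how much sterol restriction the cells tolerate, but mostly builds up squalene, so unchanged pigment shouldn't put you off.

Screen about 48 colonies per construct, checking both junctions and loss of the native promoter, and include the small ones, which may be your real knockdowns. Aim to have clean isolates by week six. Then compare two or three per construct with the parent in triplicate flasks, measuring transcript, squalene and sterols. Record pigment per litre as well as per gram, because poor growth can look like improvement. That leaves the last month for the 2 L run.

If a wild-type copy persists, use your second marker to target it. If sterols fall but pigment doesn't rise, use that marker to overexpress GGPP synthase or the carotenoid synthase CrtIBY to pull precursor through. I'd only bring out the shRNA vector if you have no correct integrants by week six. In that case, choose clones by their transcript on day four or five, since day one can overstate late knockdown.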